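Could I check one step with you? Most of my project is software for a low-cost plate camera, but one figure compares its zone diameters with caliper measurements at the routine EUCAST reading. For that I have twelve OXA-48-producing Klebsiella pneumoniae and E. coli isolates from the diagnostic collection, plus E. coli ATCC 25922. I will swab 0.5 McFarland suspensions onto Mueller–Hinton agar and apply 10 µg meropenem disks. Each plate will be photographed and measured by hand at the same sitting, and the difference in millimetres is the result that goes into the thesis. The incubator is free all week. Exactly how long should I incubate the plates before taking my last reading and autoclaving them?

Our figure is meant to show agreement at the routine reading, so the plates should look as they would on a diagnostic bench. For Enterobacterales on Mueller–Hinton agar, EUCAST specifies 35 ± 1 °C in air for 18 ± 2 hours. Since autoclaving is final, we should ask whether anything we need could appear only after that window.

The strongest reason to wait is OXA-48 itself. It hydrolyses meropenem weakly, so producers can give fairly large zones, sometimes with colonies inside them, and another day might reveal more inner growth or shift an edge. That could matter if we were studying resistant subpopulations or trying to detect every carbapenemase. But these isolates are already characterised, and our result is the difference between two measurements of one plate at one sitting. Later growth cannot change that difference, and an older plate would test the camera on edges that routine users never read.

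Could the standard time leave too faint a lawn for a cheap camera? Both species grow quickly, and a 0.5 McFarland inoculum should be confluent by then. If the software struggles with a normal lawn, that belongs in the result. Likewise, a fuzzy edge or scattered inner colonies might make camera and caliper disagree, but that is just the disagreement the figure is there to measure.

Nor does drift during the sitting worry us. Zones change very little in the minutes between a photograph and a caliper reading, and thirteen plates fit comfortably within the permitted window. ATCC 25922 already provides the check on disks and medium, and its reference range applies at that same incubation time.

Let's incubate for 18 hours at 35 ± 1 °C in air, photograph and measure each plate at that sitting, and then autoclave them. We can be confident that no later reading is needed.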